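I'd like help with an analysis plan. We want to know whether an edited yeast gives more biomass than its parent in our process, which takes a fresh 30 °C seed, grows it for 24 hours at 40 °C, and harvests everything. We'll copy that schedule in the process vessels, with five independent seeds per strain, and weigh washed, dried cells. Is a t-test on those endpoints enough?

Heat can alter cell size and distort optical density, but weighing the biomass avoids that familiar problem. What catches my eye is the measurement so soon after a shift, when cells still reflect their former surroundings. A yeast strain that grows better under sustained heat can tie with its parent for two days, possibly by both living off components made in the cool. Showing that benefit takes about a week of daily dilution to OD600 0.1.

Such masking may well occur in your vessels, but it misleads only if day one is used to predict later growth. Your process ends on day one and always begins with a fresh seed, so an advantage appearing on day three earns you nothing. Keep the single batch, compare the five dry weights per strain by a two-sided Welch's t-test, and report the difference with its confidence interval.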